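A treatment that changes how a signal is produced can seem to change the process under study. Ecologists, for example, judge the decay of soil organic matter by the carbon dioxide it releases. Added sugar can lower that release even as nitrogen release climbs, possibly because microbes respire the sugar while still digesting the old material. The gas then misrepresents the decay.

Exercise.

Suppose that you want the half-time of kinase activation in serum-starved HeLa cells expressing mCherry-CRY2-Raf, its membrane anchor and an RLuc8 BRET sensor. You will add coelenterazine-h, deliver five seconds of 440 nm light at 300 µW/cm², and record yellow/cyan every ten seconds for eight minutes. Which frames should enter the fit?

Solution. Like the sugar, the light can act on the step that generates the reading. Kinase activity corresponds to decay, and the luciferase reaction to respiration. The direction has to be learned separately: this exposure depresses cyan emission, possibly through excited substrate, and raises the ratio for up to two minutes. Fitting every frame would make activation look too early, while dropping those minutes could discard the real rise.

Soil microbes cannot be told to ignore sugar, but light can be tuned to spare a reporter. Stimulate CRY2 for 100 ms at 490 nm, about 55 µW/cm², excluding wavelengths near 440 nm. Confirm that mCherry reaches the membrane and that identically pulsed cells with sensor and substrate, but no CRY2, give a level trace. Then fit from the first frame after the pulse.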